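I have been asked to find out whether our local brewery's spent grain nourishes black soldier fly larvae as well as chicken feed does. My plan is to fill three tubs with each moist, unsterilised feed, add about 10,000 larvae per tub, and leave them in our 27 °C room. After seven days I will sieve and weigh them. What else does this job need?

That 27 °C describes only the air. Spent grain heats early and chicken feed late, so their cores can sit over 20 °C apart midweek and still agree at sieving. I will probe every tub daily from the start and plot temperature beside sample weights. Poor growth in hot grain would not prove heat damage, because its fibre might both hold warmth and digest badly. If the feeds' curves separate more than replicates do, I will report growth as reflecting feed and self-generated conditions together, and withhold the nutritional verdict.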